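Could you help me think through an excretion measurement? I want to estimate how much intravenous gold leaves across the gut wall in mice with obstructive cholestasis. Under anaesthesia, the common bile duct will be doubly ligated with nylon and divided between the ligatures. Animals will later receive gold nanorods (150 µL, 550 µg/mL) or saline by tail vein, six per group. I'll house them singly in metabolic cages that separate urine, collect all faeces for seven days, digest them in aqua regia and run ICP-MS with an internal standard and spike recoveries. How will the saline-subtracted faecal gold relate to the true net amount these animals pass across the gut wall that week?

Your saline-subtracted faecal gold should be a good estimate of the net amount crossing the gut wall that week, within ordinary collection and analytical error.

The competing route is bile. The liver will take up much of the 82.5 µg dose, so continued bile flow could add gold that you would misread as intestinal excretion. That would require an open channel to the duodenum, however, and you are tying the duct twice and cutting it. Even a slipped ligature would spill bile into the peritoneum, and a new connection to the gut is very unlikely over this period. Jaundice and a distended proximal duct at necropsy will confirm the obstruction.

Tail vein dosing puts no gold directly into the gut, and the cages keep urine separate. Aqua regia dissolves the rods, the internal standard and spikes check the measurement, and the saline group supplies the background. Only gold still in transit at the final collection will be missed. Report each mouse's cumulative amount and its percentage of the injected dose.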